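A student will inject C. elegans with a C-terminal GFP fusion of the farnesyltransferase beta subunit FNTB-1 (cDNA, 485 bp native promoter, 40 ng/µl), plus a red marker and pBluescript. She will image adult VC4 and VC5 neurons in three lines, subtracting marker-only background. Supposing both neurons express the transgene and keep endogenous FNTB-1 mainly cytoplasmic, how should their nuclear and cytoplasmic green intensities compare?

Green intensity reports where folded GFP is, whether or not the attached enzyme works. The fusion should be roughly 70–75 kDa, and over 100 kDa when paired with the alpha subunit. Both forms are large enough that passive entry through nuclear pores is slow, and GFP adds no nuclear import signal.

The tag could impair folding, pairing or catalysis. However, FNTB-1 is the enzyme that modifies C-terminal CaaX motifs on other proteins, and does not depend on such a motif for its own location, so the tag masks no obvious targeting signal. An inactive or unpaired fusion, including any excess made by a multicopy array, would still most likely stay cytoplasmic. To reverse the comparison, the defect would have to cause nuclear import or retention, and nothing here suggests that. Mutant rescue would be needed to claim function, but not to predict this distribution.

Cleavage could release GFP, which at 27 kDa readily enters nuclei. It would have to supply much of the fluorescence to erase the contrast, and there is no particular reason to expect that from a direct fusion. An evenly filled cell body would be the warning sign.

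Finally, these neurons are only a few micrometres across, with a thin cytoplasmic rim. Blur from that rim, or from neighbouring vulval cells expressing the fusion, can add apparent nuclear signal. Marker-only subtraction removes autofluorescence and red bleed-through but not this light. In a confocal section through the nuclear centre, it should soften the contrast without reversing it.

Both VC4 and VC5 should therefore show higher mean green intensity in the cytoplasm than in the nucleus, appearing as a bright rim around a dimmer centre. The nuclear-to-cytoplasmic ratio should be below one, though not zero, in all three lines, even if their overall brightness differs.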